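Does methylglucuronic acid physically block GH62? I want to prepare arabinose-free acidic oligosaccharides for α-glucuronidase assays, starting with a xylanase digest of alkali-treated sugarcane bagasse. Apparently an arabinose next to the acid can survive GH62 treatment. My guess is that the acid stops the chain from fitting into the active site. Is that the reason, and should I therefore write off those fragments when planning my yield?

Your explanation is possible, but it has not been demonstrated. The neighbouring group is the likely cause, yet the enzyme may merely act slowly beside it. Neither account is a reason to discard the material.

The resistance itself is real for at least one GH62, in a fragment where 4-O-methylglucuronic acid sits on the next xylose towards the reducing end. A fragment with a bare xylose in between is digested. Consecutive arabinoses also resist that enzyme, while at least one GH51 removes these crowded arabinoses. Whether an unmethylated acid, or one on the other side, has the same effect remains open.

Experience is mixed across labs, so test your stocks on characterised fragments with adjacent and separated side chains, including acidic ones. Also incubate separate bagasse aliquots with GH62 and GH51, each at 2 μM for 24 h at 21 °C, beside an enzyme-free control. Examine the products by tandem mass spectrometry, adding NMR if needed, because leftover arabinose could confound your glucuronidase rates. Keep those fragments, and prepare the batch with GH51 if the pilot confirms that it strips them.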